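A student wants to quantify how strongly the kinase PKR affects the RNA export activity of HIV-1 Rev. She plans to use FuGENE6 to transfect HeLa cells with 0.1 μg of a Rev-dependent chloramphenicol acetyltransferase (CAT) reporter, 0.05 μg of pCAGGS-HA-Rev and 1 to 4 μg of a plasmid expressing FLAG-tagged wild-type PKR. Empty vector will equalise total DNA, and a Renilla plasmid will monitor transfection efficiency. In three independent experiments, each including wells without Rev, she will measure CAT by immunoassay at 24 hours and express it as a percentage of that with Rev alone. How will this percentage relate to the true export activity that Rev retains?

The obvious reading is that CAT tracks export, so a fall to 20% would mean that Rev retains a fifth of its activity. This requires exported RNA to be translated equally well in every well.

PKR breaks that requirement. Overexpressed wild-type PKR readily becomes active in transfected cells and phosphorylates eIF2α, inhibiting translation initiation. With 10 to 40 times as much PKR plasmid as reporter, nearly every cell making CAT will also make PKR. CAT will fall even if export is untouched. Less Rev will be made too, reducing export without any change in the activity of each Rev molecule.

The controls do not resolve this. Empty vector equalises only DNA, and wells without Rev give a low background that is a poor gauge of translation. Renilla is itself subject to the block, so its decline would resemble poor transfection. Dividing by it may remove some of the bias, but the two transcripts need not be equally sensitive, and it does not correct for lost Rev.

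She should measure unspliced reporter RNA in nuclear and cytoplasmic fractions, blot for Rev, and include kinase-dead PKR and a Rev-independent CAT construct.

As planned, the percentage will understate the export activity Rev retains, probably substantially and increasingly with PKR dose. It could show strong apparent inhibition even if PKR has no direct effect on Rev.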